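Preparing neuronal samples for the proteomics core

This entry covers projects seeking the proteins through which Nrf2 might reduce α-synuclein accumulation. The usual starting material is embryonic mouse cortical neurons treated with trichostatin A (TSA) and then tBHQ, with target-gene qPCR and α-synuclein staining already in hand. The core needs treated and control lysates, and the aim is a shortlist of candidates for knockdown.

A shortlist drawn straight from these samples could mix Nrf2 targets with injury responses, in cells where α-synuclein never fell. TSA plus 10 µM tBHQ can induce targets without lowering the protein, possibly because tBHQ's oxidative stress offsets the benefit. Step 3 matters most.

1. Expose separate astrocyte and astrocyte-free neuronal cultures for 8 hours to CDDO-TFEA (5, 50 and 250 nM) or tBHQ (1, 10 and 50 µM). The ranges differ because the potencies do.
2. Measure Srxn1 by qPCR in the astrocytes, because repressed neurons cannot report activation. In the neurons, measure Jun for stress and score survival at 24–48 hours.
3. Compare the compounds at equal Srxn1 induction, and accept only an effective dose without Jun induction or death. Expect 250 nM CDDO-TFEA to qualify while activating about as strongly as 50 µM tBHQ. Verify this, since it is also an electrophile.
4. Give neurons 1 µM TSA for 8 hours, then the selected activator for 24 hours. Check Nrf2 mRNA to establish de-repression, and Hmox1 and Nqo1 to establish activation.
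5. Confirm that only the combination lowers α-synuclein, and that it fails in Nrf2-knockout neurons. Otherwise, your candidates may reflect other drug actions.
6. Repeat with preformed fibril seeding to test aggregates. Staining should drop by around half, with less phospho-Ser129 and Triton-insoluble protein, while soluble monomer and synaptic α-synuclein are preserved.
7. If Jun rises and α-synuclein holds steady, replace the activator. To avoid both drugs, direct dCas9-VP64 and MS2-p65 to the Nrf2 promoter with three MS2-tagged guides, allow about four days and retain the knockout control.
8. Submit the validated condition with its controls. Treat hits as candidates for lowering burden in short-term cortical culture, because these checks establish neither faster degradation nor relevance to dopaminergic neurons or animals.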